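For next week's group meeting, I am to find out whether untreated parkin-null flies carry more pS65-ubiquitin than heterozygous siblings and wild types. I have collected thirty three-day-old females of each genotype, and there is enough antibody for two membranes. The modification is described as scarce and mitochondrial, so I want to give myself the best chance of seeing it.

Ordinarily I would enrich mitochondria, but here that can erase most of the difference. The modified ubiquitin sits on swollen, ruptured organelles that probably separate from healthy ones and get discarded, though their fate is unconfirmed. Instead, I will bead-beat ten entire flies in 180 µL of cold RIPA with protease and phosphatase inhibitors, wait 10 minutes on ice, and only afterwards clear twice at 21,000 × g. I will blot 30 µg and normalise to total protein. Any fraction must reproduce that lysate's genotype difference before I trust it.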